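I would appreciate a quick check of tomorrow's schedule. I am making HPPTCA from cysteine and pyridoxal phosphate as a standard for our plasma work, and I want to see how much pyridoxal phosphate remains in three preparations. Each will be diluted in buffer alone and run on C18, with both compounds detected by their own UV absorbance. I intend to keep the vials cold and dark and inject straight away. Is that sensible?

Yes, go ahead. Waiting matters when HPPTCA is measured through the thiol label CMQT, because leftover reagent needs about five hours at room temperature after acidification to build the stable derivative's peak. You are reading native absorbance with no label present, so there is no derivative to wait for, and delay only gives HPPTCA time to decompose.

Dilute each preparation just before its run, inject promptly, and quantify the remaining pyridoxal phosphate against fresh standards. Store the HPPTCA stocks away from light at 4 °C and use them within four hours.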